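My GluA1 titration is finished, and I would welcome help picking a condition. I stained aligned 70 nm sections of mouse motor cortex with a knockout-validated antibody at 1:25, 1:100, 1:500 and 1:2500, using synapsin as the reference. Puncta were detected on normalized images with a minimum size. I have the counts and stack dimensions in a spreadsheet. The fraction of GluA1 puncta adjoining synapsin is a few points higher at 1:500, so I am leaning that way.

Add a column for detected synapses divided by stack volume, and let that decide. Take the most dilute condition that keeps this density near its highest value, which may well be 1:25 or 1:100.

Dilution thins out synaptic and stray puncta about equally. Expect a nearly level fraction, even if your weakest stain finds only a half to an eighth as many synapses. That makes fraction useful for choosing between antibodies, but a few points cannot justify losing synapses. The supporting data are modest, so verify your choice on another ribbon.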